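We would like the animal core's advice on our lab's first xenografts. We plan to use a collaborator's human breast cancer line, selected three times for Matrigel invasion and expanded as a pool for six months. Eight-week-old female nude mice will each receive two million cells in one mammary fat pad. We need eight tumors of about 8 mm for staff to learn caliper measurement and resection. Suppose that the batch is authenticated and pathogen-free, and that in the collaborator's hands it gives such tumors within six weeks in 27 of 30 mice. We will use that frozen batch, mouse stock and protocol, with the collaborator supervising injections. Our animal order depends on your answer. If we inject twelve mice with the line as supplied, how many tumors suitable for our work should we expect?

The collaborator's success rate is 27/30 = 0.90, so the question is whether anything between the frozen vial and the finished tumor would differ in the new lab.

Three rounds of invasion selection and six months as a pool could have changed the line's ability to form tumors. However, the success rate was measured on this very batch, so any such change is already reflected in it. Authentication and pathogen testing address misidentified or infected cells.

Cells could lose viability during preparation, leak from the injection site or miss the fat pad, particularly with beginners. The shared protocol and supervised injections leave little reason to expect a substantial loss there. Once implanted, the cells face the residual immunity of nude mice and may need hormonal or matrix support, but the mouse stock and protocol are also unchanged.

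An invasive line might spread diffusely or sicken the animals before producing a usable mass. Yet the 27 successes were tumors of the kind required, reached within six weeks, which is stronger evidence than engraftment alone.

That leaves chance. The expected yield is 12 × 0.90 = 10.8 tumors, with a standard deviation of √(12 × 0.90 × 0.10), or about one. Falling short of eight would take at least five failures where about one is expected. Thirty mice give only an approximate rate, but even a true rate of 80% would yield 12 × 0.80 = 9.6 on average.

Order the twelve mice and inject the line as supplied. Expect about eleven suitable tumors within six weeks, most likely ten to twelve, with high confidence of obtaining the eight needed.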